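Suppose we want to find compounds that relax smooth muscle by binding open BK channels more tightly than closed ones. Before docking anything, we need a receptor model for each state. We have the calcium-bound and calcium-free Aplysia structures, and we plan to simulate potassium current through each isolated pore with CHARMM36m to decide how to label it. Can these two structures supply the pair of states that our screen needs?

The customary move is to restrain the backbone so that each model stays faithful to experiment, but here that choice dictates the label. With its inner helices held, the calcium-free pore passes current like an open channel. You would conclude that you had two open receptors and discard your candidate for the closed one.

Let those helices go and they draw slightly together. Most cavity water leaves, and the current drops about tenfold, while the open structure goes on conducting.

So hold both backbones for the first 50 ns only, then give them 200 ns with neither restraints nor voltage. Keep lipids out of the cavities throughout, using dummy atoms that weakly repel only tail carbons. Next, measure current and cavity water unrestrained. Ten replicas of at least 0.5 µs each, at 300 mV in 1 M potassium, will do.

The compact shape might owe something to the force field or the absent sensors, so describe it as a model of closure. Then label your docking receptors according to the currents from the released runs.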